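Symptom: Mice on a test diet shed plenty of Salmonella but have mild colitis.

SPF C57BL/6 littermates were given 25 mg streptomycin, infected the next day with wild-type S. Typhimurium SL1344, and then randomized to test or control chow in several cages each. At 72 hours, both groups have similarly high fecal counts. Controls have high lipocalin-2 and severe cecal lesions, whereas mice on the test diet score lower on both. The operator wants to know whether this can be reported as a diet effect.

Assessment: High counts with little inflammation can be caused by the pretreatment. This chiefly affects SPF mice given streptomycin and then a SPI-2-deficient strain, or mice sampled less than a day after wild-type infection. In those cases, 20 mg ampicillin by gavage 24 hours beforehand is more reliable, as long as the strain is already resistant.

Here the strain is wild type and the endpoint is three days. With both secretion systems working, the gap between the antibiotics is already closing by 24 hours. The severely inflamed controls confirm that streptomycin did its job in this colony.

Action: Keep the regimen and analyze as planned.

1. Check that lipocalin-2 was low in any samples saved before infection.
2. Compare log-transformed lipocalin-2 between diets, accounting for cage and litter.
3. Have the cecal sections scored blind.
4. Report effect sizes and confidence intervals alongside the bacterial counts.

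If the difference holds up, report that the diet reduced colitis at a comparable fecal load. There is no reason to repeat the work with another antibiotic.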